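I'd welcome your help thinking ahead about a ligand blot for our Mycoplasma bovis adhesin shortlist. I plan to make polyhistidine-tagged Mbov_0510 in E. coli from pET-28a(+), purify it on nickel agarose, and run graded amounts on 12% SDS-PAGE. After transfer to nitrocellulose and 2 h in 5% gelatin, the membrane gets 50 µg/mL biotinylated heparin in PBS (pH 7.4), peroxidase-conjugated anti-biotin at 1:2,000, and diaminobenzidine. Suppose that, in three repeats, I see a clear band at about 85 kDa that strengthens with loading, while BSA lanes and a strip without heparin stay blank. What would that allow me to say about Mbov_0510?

A ligand blot asks whether a protein that has been unfolded by SDS, and perhaps partly refolded on the membrane, can capture a soluble partner. Heparin is strongly anionic and binds mainly to clusters of lysine and arginine. That raises the question of the histidine tag, but histidine's side chain has a pKa near 6, so at pH 7.4 only a few percent are protonated. Six histidines carry well under one positive charge between them, which is very unlikely to hold heparin through washes at physiological salt. The tag would be a more serious candidate in acidic buffer or with added zinc.

Your blank strip excludes direct binding by the detection antibody, the BSA lanes argue against general stickiness to protein, and the band tracks loading reproducibly. With 85 kDa matching your purified product, you can say that recombinant Mbov_0510 binds heparin in vitro, probably through a site that does not need the complete native fold. That earns it a place on your shortlist, with surface exposure and host-cell adhesion the next things to establish.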